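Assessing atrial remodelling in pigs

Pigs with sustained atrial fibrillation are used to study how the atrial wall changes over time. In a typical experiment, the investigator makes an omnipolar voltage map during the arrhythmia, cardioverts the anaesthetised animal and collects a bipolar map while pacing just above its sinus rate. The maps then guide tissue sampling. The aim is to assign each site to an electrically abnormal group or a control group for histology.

Sites should be assigned only after mapping at two paced rates. Myocardium can produce normal signals at rest yet lose amplitude when driven quickly. A single slow map would put this tissue among the controls and blur the comparison.

Collect the slow map first, then a fast map with the same catheter, settings, pacing site and density. The human intervals, 600 and 250 ms, are starting points. Adjust them to overdrive the pig's sinus rhythm and approach its AF rate while preserving 1:1 capture and blood pressure.

Match points within 3 mm and use one threshold throughout, provisionally 0.5 mV. AF zones that persist during slow pacing are fixed, those that return only during fast pacing are functional, and those that never return are unconfirmed. Sample these groups separately, taking controls from sites normal on every map.

In human persistent AF, most zones missing at slow rates appear to be functional. Transfer to pigs is uncertain, so check whether fast-paced voltages better match those in AF. Histology must establish whether any group is fibrotic.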